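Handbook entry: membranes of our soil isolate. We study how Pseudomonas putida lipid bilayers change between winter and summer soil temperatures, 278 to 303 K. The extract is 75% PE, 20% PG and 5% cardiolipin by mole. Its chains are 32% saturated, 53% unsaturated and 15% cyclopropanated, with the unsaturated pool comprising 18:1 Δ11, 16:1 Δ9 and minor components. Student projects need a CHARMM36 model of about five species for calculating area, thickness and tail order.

A model built from the most plentiful native lipids may stiffen in the cold when the extract would stay fluid. Steps 2 and 3 do most to prevent this.

1. Include every detected chain in the three class totals, so that minor components still count toward the targets.
2. Fit those totals and the headgroups simultaneously. Calculate each class as Σxᵢnᵢ/ΣxᵢNᵢ, where xᵢ is a lipid's mole fraction, nᵢ its tails in that class and Nᵢ all its tails, which is four for cardiolipin. Palmitoyl at every sn-1 position would impose 50% saturation against our 32%, so some lipids must have only kinked tails.
3. Make all unsaturated tails oleoyl, 18:1 cis-Δ9, and all ring-bearing tails cy17:0 cis-9,10. Using native Δ11 alone can leave a bilayer too thick and ordered even with the right saturation, because the short and varied chains are gone. A kink closer to the chain's center disturbs packing more and can make up for them.
4. For each 100 lipids, begin with 67 POPE, 8 dioleoyl PE, 16 PG with two cy17:0 tails, 4 dioleoyl PG and 5 tetraoleoyl cardiolipin. Of the 210 tails, 67 are saturated, 111 unsaturated and 32 cyclopropanated, which matches our analysis.
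5. Simulate this mixture and a full-composition reference at several temperatures, including microsecond replicates at 278 K. This check is essential because the approach rests on limited E. coli simulations, other labs have had mixed outcomes, and it may not transfer to our isolate.
6. Overlay area, thickness and trans dihedral fraction against temperature, comparing slopes as well as values. Curvature at the cold end warns of ordering. A few hundredths of a nanometer of excess thickness may remain, and experimental thickness is often too uncertain to rank the models.
7. Restrict the model to structural questions, since matching packing does not ensure correct permeability, compressibility or lipid sorting around proteins. Revalidate after changing force field, as the substitution overshoots the area in Martini 3.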